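A microbiologist who sees one band on a pulsed-field gel naturally assumes one plasmid. However, a large circular plasmid stays in the well until a nuclease opens it, and it can then land on a linear plasmid of similar length. Treated and untreated lanes each show one band, although the cell carries two plasmids.

Likewise, a biochemist may halt transcription by withholding a nucleotide and infer each RNA's starting point from its length. If polymerase slips past the halt, an RNA that began late can be exactly as long as one that began early.

In both cases, one coordinate is being asked to distinguish things that coincide on it.

**Exercise**

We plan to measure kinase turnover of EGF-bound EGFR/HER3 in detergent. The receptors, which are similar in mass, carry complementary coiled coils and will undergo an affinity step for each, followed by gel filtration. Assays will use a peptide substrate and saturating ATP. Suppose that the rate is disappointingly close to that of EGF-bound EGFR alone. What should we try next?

**Solution**

The dimer peak, like the plasmid band or RNA length, reports only size. The heterodimer is its expected occupant, and the EGFR homodimer a possible hidden one. Mixing would pull the rate towards that of EGFR alone, concealing a real difference.

Unlike the gels, this procedure includes affinity steps that ought to remove the intruder. Yet EGFR/HER2 purified this way can remain about half homodimer. The evidence is thin and the reason unknown, so for HER3 this is a suspicion to test.

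Measure composition next. Obtain the molar EGFR:HER3 ratio, R, by quantitative mass spectrometry. If only these dimers are present, the heterodimer fraction is f = 2/(R + 1). Assuming independent contributions, its turnover is [observed rate − (1 − f) × homodimer rate]/f. Replacing EGFR's dimerization arm disrupts homodimers while sparing HER2 pairing, but confirm that HER3 pairing survives before borrowing that control.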